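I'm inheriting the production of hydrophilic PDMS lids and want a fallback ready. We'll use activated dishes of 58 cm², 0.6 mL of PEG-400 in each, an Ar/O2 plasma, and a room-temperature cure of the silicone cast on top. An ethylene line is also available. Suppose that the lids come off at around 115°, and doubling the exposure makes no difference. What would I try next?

Both exposures would share one arrangement, a frail crust lying on liquid with a load about to arrive. Whether a crust like that holds may depend less on how it was made than on what it can lean on. Once buckled, it probably braces itself against the bottom, provided that the bottom is close enough.

Ours would be about 100 μm away, and the skin's troughs go down 50 μm at most. At that depth the peeled face is simply silicone, which fits 115°. If I switched straight to ethylene, I could lose another batch and write off both plasmas.

So my first change would be to bring the PEG down to 20–30 μm. I'd take the weight of an activated dish, pour in about 6 g, and drain it in the vacuum chamber, overturned at 35°. I'd check after an hour and continue until only 0.13–0.20 g was left, then repeat the original exposure. Ar/O2 skins stay patchy even at the right depth, so I'd measure several spots. If wetting appeared but was uneven, I'd move to 200 nm of ethylene polymer, with argon before and after, on a layer drained to the same weight.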